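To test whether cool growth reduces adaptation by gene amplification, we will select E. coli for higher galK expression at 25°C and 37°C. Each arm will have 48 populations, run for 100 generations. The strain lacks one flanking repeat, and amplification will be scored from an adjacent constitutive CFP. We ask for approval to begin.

The score depends on a by-product that the event need not produce, and such scores undercount. Microscopists who judge motor binding from a diffraction signal miss motors that bind but wobble, since diffraction also requires order. Here the by-product is extra CFP, which brings no advantage. If duplication endpoints differ between temperatures, equal amplification frequencies could look unequal.

I recommend one revision first. Despite the deletion, repeat-independent duplications can outcompete promoter mutations while excluding CFP, however close it lies. Increased cyan supports amplification, but unchanged cyan cannot exclude it. In both arms, test improved clones by qPCR for galK against a distant single-copy locus, calibrated on the ancestor. Minimise unselected growth beforehand, and compare temperatures using those copy numbers.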